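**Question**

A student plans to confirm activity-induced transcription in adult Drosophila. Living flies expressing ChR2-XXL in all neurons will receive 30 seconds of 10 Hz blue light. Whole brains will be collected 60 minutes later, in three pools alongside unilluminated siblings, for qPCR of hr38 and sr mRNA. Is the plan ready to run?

**Model answer**

A single conventional endpoint can miss a response that is merely late. In vaccinated mice, for example, T cells against a tumor self-antigen can be overlooked if counted when the response to the carrier virus peaks. However, that error requires a response slower than the one for which the deadline was chosen. Dissected fly brains in high KCl meet this condition, responding weakly at 60 minutes and needing about 90.

These flies receive optogenetic stimulation, which is exactly what the 60-minute harvest suits. Expect hr38 to rise many tens of times and sr roughly tenfold. The student should run the plan as written and collect at one hour.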